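A virologist who pellets plenty of the structural protein Gag from culture fluid naturally assumes that it formed non-infectious virus-like particles. Yet a mutant making no recognisable particles can give a strong band, probably because clumped Gag on membrane scraps sediments too.

A plant physiologist likewise assigns a leaf's whole sedoheptulose bisphosphate signal to photosynthesis. In cassava and maize, much of it never takes up labelled carbon dioxide. It comes from outside the cycle, possibly from a separate pool or an indistinguishable compound.

Both have named a total after just one possible contributor.

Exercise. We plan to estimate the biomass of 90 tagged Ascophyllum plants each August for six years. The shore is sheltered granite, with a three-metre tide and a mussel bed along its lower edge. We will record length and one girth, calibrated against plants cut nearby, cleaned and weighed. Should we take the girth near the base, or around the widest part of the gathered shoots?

Solution. A tape reports everything inside its loop. When an unselective reading is converted into an amount of one thing, anything else present is credited to that thing, and clean standards give no warning.

Here the widest girth corresponds to the pellet or the leaf signal, and mussels settling among the shoots supply the excess. If mass scales with girth squared, 10% extra girth adds 21%, so a heavy settlement could pass for a good growing year.

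Unlike a laboratory sample, though, these plants must survive inspection. Field experience is that mussels tie shoots together with byssus threads, and pulling them apart breaks them.

Choose the base. Measure length from holdfast to longest tip, and circumference around all shoots 2–3 cm above the holdfast, leaving the canopy intact. Measure about 200 plants outside the plots identically, then harvest, clean and weigh them. Regress ln(mass) on ln(length × basal circumference), and keep that predictor even if maximum girth fits the calibration plants better.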